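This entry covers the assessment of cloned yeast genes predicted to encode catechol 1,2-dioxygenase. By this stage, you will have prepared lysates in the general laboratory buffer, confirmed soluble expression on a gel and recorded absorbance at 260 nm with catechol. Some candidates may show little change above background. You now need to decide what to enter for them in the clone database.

1. Check whether the buffer contained Roche cOmplete EDTA-free. If so, mark weak results inconclusive, because it can remove over nine tenths of the activity. This warning derives from one enzyme, so verify it as follows.
2. Start with new cells. Freezing can inactivate the enzyme, refrigerated lysate fades, and desalting may not undo inhibition.
3. Lyse half the pellet with cocktail and half without, keeping both cold and near pH 7.5. This is the decisive comparison. Exclude EDTA, which also inhibits.
4. Read promptly at 260 nm using 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C. Subtract the empty-vector rate to remove background. Include a known-active enzyme to check the assay, remembering that its cocktail tolerance may differ.
5. Treat some inhibitor-free lysate with the original cocktail dose for the original time. Activity gained by omission and lost here confirms interference, so enter "functional" and repeat previous negatives.
6. Examine iron loading, tag placement and other substrates only when fresh, inhibitor-free lysate fails, because continuing inhibition could confound those tests too.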